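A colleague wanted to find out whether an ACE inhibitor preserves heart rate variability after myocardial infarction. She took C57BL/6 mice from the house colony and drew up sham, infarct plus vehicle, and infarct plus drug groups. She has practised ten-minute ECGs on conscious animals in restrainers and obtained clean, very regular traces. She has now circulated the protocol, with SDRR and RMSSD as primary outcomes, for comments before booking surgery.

The main weakness is that the vehicle group may develop no deficit for the drug to prevent. In a restrainer, C57BL/6 mice already have minimal variability, probably because sympathetic drive dominates. Large infarcts can leave both outcomes unmoved, making a useful drug look inert.

She should select the background by its baseline in her own restrainers. The best candidate is a C57BL/6 × 129 F1, such as B6129SF1/J, with three to four times the starting variability and a post-infarction decline of roughly 60–80%.

Support for this is narrow and results elsewhere are mixed, so a pilot should come first. After her usual acclimatisation, she should record both backgrounds and confirm a severalfold gap. She should then record again ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). The gap should vanish if it is autonomic. A lower RMSSD alone is insufficient, since blockade reduces it in either strain.

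If the pilot succeeds, she should size the groups for a smaller decline and buy about 2.5 males or two females per infarcted survivor required.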